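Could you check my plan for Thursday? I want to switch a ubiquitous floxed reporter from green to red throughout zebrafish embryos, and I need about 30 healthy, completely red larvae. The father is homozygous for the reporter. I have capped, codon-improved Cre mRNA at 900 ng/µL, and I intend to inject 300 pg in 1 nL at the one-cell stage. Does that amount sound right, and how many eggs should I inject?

Yes, go ahead with 300 pg. A few hundred picograms is too little when Cre is injected as TAT-Cre protein, which needs about 1 ng, probably because nothing replaces the enzyme once it is delivered. Your tube contains mRNA. The embryo will translate each molecule repeatedly, so you have no reason to raise the dose.

Dilute one part stock with two parts RNase-free water to get 300 ng/µL, and keep it on ice. Calibrate the drop to 1 nL and inject before the first cleavage. Set aside uninjected and mock-injected siblings.

Expect a little over half of the embryos to be healthy and most of those to be fully converted, which makes roughly half usable. All your eggs will carry the reporter, so 60 is about the minimum, and 90 gives a reasonable margin.

Score both channels at four days. Count a larva only if red is even and green is absent, because mosaics also show red. Use the siblings to judge whether any deaths or malformations come from the clutch, the needle or the RNA.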